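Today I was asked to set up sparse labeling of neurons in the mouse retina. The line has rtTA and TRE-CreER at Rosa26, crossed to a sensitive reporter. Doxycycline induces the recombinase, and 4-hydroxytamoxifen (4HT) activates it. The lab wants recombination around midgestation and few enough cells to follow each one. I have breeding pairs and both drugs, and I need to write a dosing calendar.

My instinct is to give doxycycline just before 4HT, since that is when I need the protein. But the promoter would sit idle through early development and could lose inducibility, probably by epigenetic silencing. If I start after about E5, my entire 4HT series could be blank. Relying on promoter leak has the same weakness.

So my calendar has to run from the plug. I will start doxycycline at E3, try 1 mg/mL in the water, inject 4HT once at E10–E12, and stop doxycycline a day later. Starting at conception would allow some recombination before the injection, so I will reserve that schedule, with 4HT, for positive controls. I also need doxycycline-only litters for background.

With that schedule fixed, I can vary 4HT and look for retinas with 1–50 cells. I will divide the number I need by the usable fraction to plan collection. The E2–E4 window is only roughly mapped, so my pilot has to confirm it. If I see nothing, I will check start dates first.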